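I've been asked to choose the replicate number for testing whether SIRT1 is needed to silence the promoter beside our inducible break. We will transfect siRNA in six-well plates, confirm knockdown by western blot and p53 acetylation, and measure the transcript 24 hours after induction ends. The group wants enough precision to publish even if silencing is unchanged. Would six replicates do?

Before calculating power, I should ask what "unchanged" would mean. We are treating a reduction as an absence, and judging it across the whole cell when the action is at one spot. A weakened component can still do its job where local conditions favour it. I'm reminded of inhibitory tails fused to proteins: a mutation meant to stop the tail binding can leave inhibition complete, probably because the tether keeps it so close to its target.

Our weakened component is the SIRT1 pool, and one break probably needs very little of it. That would pull the knockdown result towards the control, and six tight replicates could persuade us to dismiss a protein that was there all along.

So the replicate number must wait. A strong blot and raised acetyl-p53 can coexist with substantial, merely delayed, SIRT1 recruitment. I'll first run ChIP beside the cut for SIRT1 and its substrate mark H4K16ac, with IgG and total histone controls, sampling before induction, at its end, and 4, 16 and 24 hours later. Identically transfected non-targeting cells will show normal recruitment. If knockdown occupancy stays near background and acetylation stays high, I'll size the experiment. If SIRT1 still arrives, I'll switch to a knockout or degron and repeat those checks.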